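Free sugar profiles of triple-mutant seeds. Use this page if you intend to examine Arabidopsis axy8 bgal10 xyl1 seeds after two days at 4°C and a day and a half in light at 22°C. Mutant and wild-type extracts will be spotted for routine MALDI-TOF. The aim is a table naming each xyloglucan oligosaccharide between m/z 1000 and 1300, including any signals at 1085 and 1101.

Test any 1101 peak before calling it potassium. These mutant extracts contain oxidized XXXG, whose sodium adduct overlaps the potassium adduct of unmodified XXXG in routine spectra.

1. Respot with excess sodium. This should reduce a potassium signal relative to 1085, so take a persistent peak on to LC-MS/MS.

2. Extract without glycanase and adjust to 70% ethanol. Omitting the enzyme keeps wall digestion products out of the free pool.

3. Add unmodified XXXG to a wild-type sample before grinding, because oxidation during handling remains possible.

4. Run size-exclusion LC in 50 mM ammonium formate with 0.1% formic acid into high-resolution negative-mode MS. The forms now differ clearly, with unmodified XXXG at 1061.341 and oxidized XXXG at 1077.336.

5. Fragment 1077 to establish its identity. Expect 941, from loss of 136 Da in place of 120, together with 131, 149, 293, 353 and 647.

6. Give each form its own table row, since they are different compounds. If you have only the routine spectrum, enter 1101 as "XXXG [M+K]⁺, oxidized XXXG [M+Na]⁺, or a mixture."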